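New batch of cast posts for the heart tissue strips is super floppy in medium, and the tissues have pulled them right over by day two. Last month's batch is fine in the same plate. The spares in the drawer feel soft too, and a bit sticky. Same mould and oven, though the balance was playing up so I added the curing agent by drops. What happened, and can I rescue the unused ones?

You almost certainly added too little curing agent. Assuming this is Sylgard 184 or similar, soft and sticky means too few crosslinks, and drops are an unreliable way to reach 10:1. The dry spares are soft too, so the medium isn't to blame. Poor mixing is the runner-up, especially if the tackiness is patchy. Cure inhibition, from latex gloves for example, usually leaves a sticky surface over a firm interior.

I'd recast today and try rescuing the spares alongside:

1. Bake a few spares overnight at 80 °C, provided any holders can take it. Heat finishes an incomplete cure but can't replace missing crosslinker, so expect only partial improvement. If they stay tacky, bin them. Brushing on curing agent would give uneven stiffness.
2. Make the new batch on a working balance, using 20 g of base to 2 g of curing agent for 10:1, so that small weighing errors hardly matter. Mix for three to five minutes, scraping the sides, degas for about 30 minutes, and use last month's curing schedule.
3. Compare both with last month's posts. Push each tip a known distance against a force probe or sensitive balance, loading at the height where the tissue sits. Check several posts per batch, since your calculated tissue forces scale directly with that stiffness.
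4. If the properly weighed batch is also sticky, cure some mix in a clean cup. If it sets there, clean or replace the mould. If it doesn't, open a fresh kit.

Even if the spares firm up, I'd keep them for practice. Off-ratio PDMS can leach more uncured material and creep under sustained load, and your cardiomyocytes cost far more than new posts. Leave the tissues on the collapsed posts out of your force data too, as they have shortened under a different load and the usual small-deflection formula no longer holds.

From now on, cure a small test piece with every batch and check it before seeding.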